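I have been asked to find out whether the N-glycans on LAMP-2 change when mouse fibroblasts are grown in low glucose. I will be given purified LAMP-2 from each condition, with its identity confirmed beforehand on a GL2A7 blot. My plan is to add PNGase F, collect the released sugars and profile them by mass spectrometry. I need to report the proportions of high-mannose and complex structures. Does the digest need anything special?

What goes into the spectrometer is the released sugar, so I never need to detect the stripped protein. That matters because GL2A7 loses its LAMP-2 signal on fibroblast westerns after PNGase F. Labs differ on this, and if I were blotting the digest I would check it beside a mock reaction and a LAMP-1 control. Here, though, the antibody's job is over before the enzyme goes in, and my glycan proportions do not depend on it. I will run the standard digest and profile the sugars as planned.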